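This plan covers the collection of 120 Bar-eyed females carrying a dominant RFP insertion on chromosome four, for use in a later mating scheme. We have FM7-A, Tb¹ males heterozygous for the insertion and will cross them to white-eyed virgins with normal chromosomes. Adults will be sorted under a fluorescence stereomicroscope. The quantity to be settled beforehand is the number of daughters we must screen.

A quick calculation would give 240 daughters and probably leave us short. FM7-A is an X;4 translocation comprising Ts(1), marked with Bar and Tubby, and Ts(4), an unmarked fourth bearing the X tip and rDNA. Males need both, so our fathers are Ts(1)/Y; Ts(4)/RFP. Their RFP daughters normally lack Ts(4) and have a single X tip. We cannot improve the yield with homozygous RFP fathers, because those males die.

The expected RFP fraction among daughters is p = tv/(tv + 1 − t), where t is the share of Ts(1) sperm carrying RFP and v is the relative survival of the resulting daughters. Setting both to 0.5 gives one third, or 360 daughters to screen.

That figure is provisional. The survival value is rough, and t has not been measured. Because rDNA mediates X–Y pairing, Ts(4) might move away from the Y and make RFP daughters much scarcer.

We will therefore run a pilot, score the sexes separately, and calculate a binomial confidence interval for p. The full collection will screen 120 divided by the lower limit.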